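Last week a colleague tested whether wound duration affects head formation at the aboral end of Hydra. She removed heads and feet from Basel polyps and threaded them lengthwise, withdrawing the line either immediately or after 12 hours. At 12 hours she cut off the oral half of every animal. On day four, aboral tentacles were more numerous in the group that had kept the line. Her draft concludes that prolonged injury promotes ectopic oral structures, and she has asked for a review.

The cut at 12 hours is the important detail, and she made it in both groups. After lengthwise threading, a regenerating oral end ordinarily suppresses head formation at the other end, probably because it recovers its inhibitory ability first. Had it stayed attached, both groups could have scored near zero whatever the effect of duration. Had she removed it from only one group, duration and inhibition would have been confounded. Neither problem applies here.

Strain can also hide a response, since AEP induces Wnt genes after transverse impalement without forming ectopic heads. She used Basel, which responds, and she counted actual structures, so her conclusion does not depend on early gene expression.

The straightforward interpretation stands. Her immediate-withdrawal animals received the same cuts and the same threading, leaving time on the line as the difference between groups. She should go ahead with the usual comparison of ectopic tentacles per animal, including animals with none, and report the effect with a confidence interval. I recommend keeping the conclusion as written.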